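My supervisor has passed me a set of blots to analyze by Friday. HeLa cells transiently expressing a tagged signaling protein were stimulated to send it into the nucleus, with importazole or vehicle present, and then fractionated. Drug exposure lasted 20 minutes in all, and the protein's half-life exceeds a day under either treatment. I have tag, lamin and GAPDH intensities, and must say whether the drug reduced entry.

Could there simply be less protein? After hours of importazole, transfected proteins sometimes dwindle overall, and I would need a same-tag, non-nuclear control to judge nuclear loss. But 20 minutes barely changes a pool this stable, even if synthesis stops completely. I will go ahead normally, confirming clean fractions, dividing nuclear tag by lamin, and comparing drug with vehicle. A repeatable decrease means reduced entry. Experience with longer exposures is mixed, so if we extend the treatment, I will check totals in whole lysate.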